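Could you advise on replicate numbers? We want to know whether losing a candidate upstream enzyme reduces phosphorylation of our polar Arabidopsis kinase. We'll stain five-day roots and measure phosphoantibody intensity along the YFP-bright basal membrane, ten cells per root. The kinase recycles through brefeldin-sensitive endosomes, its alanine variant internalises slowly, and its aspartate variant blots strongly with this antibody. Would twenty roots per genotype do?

Before counting roots, ask whether the region you measure contains the form you detect. A mark associated with leaving a place may be scarce in that place, however much protein remains. Your basal membranes could read as background in both genotypes, and you would wrongly clear the enzyme at any sample size.

Wild type can be unstained at its brightest location, probably because its phosphorylated pool is fleeting and internal. A recognised aspartate mimic can stain there, since phosphatases cannot remove its epitope.

Run a pilot with and without 10 µM brefeldin A for 30 minutes, scoring membrane and interior separately. Include the mimic to demonstrate detection, and a treated knockout lacking relatives with the epitope. If wild type gains YFP-associated internal staining and the knockout doesn't, calculate your numbers from that signal's variation across independent runs.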